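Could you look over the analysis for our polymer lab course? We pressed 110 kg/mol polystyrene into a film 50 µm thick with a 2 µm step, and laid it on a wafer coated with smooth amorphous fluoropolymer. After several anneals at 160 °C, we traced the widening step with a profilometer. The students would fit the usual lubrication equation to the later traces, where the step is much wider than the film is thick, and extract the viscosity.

Such traces arise as surface tension drives melt from the high side of the step to the low side. Wall slip speeds this up by about 1 + 3b/h₀, for slip length b and mean thickness h₀. Long polystyrene chains on this coating have b ≈ 300–350 nm, which matters greatly in submicron films. Your film is 50 µm thick, so the effect is only about 2%. Keep your plan: fix the measured thicknesses, fit the no-slip equation for v, the surface tension divided by viscosity, and divide surface tension by v.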